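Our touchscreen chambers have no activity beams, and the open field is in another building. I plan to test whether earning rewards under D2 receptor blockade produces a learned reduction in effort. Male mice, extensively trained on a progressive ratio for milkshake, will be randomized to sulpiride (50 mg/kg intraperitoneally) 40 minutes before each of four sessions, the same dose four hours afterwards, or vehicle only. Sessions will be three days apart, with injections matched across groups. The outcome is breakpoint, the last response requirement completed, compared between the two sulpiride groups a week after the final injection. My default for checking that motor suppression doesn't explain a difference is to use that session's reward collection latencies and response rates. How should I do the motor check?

The motor check has to address the session in which breakpoint is compared, so the first quantity to estimate is how much sulpiride remains then. Its elimination takes place over hours. Even allowing a generous half-life of 12 hours, a week provides 14 half-lives, leaving less than one ten-thousandth of the dose. Brain clearance may lag behind plasma clearance, but a 24-hour half-life would still leave under 1%. Acute motor suppression is therefore not expected at the test.

Repeated dosing could have a longer-lasting effect, such as receptor adaptation. However, both sulpiride groups receive the same four doses with matched injections, and their final doses differ by only about five hours out of 168. Residual drug and lasting effects of exposure alone should be shared, and the vehicle group is available to reveal them. Three days between sessions also leaves little opportunity for the delayed dose to act during the next session.

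Sulpiride might slow the pretreated mice during the four treatment sessions, reducing their practice. Four sessions are unlikely to erode an extensively trained movement, and any such loss should appear as slower execution at the test. Finding the work harder under the drug could instead teach the mice to quit earlier, but that would itself be a learned reduction in effort. The design need not identify which aspect of the experience did the teaching.

The remaining question is whether the chamber measures are adequate. Collection latency samples travel to the magazine, and response rate samples the very movement on which breakpoint depends. Both also reflect motivation, so slowing alone would not establish motor impairment, whereas preserved speed with earlier quitting would argue strongly against it. An open field would add transport and novelty while measuring a less relevant behavior.

The default check is therefore sufficient. Use the test session's collection latencies and response rates as planned, comparing them over the early ratios completed by both groups so that different stopping points do not distort the averages.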